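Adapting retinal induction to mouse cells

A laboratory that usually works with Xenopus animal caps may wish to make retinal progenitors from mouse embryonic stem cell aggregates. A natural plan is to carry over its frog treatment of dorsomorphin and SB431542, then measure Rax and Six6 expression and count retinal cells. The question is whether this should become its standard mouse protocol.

The effect of Activin/Nodal inhibition on retinal markers depends on the system. Combined with BMP inhibition, it makes retina efficiently from frog caps. In at least one human embryonic stem cell line, grown adherently in defined medium with a Wnt inhibitor, SB431542 and Noggin instead repress eye-field genes and favor other forebrain markers. Results also vary by laboratory, so the mouse cells need their own test.

Grow matched cultures with and without SB431542, holding everything else fixed, and compare retinal output. A single combined treatment cannot reveal whether the drug helps or hinders. Blot phospho-Smad1/5/8 and phospho-Smad2 against vehicle controls as well, since reagents can cross pathways. In caps, even truncated type II BMP receptor suppresses both. If the BMP inhibitor alone lowers both, try less, without counting on success, then change reagents or treat it as dual inhibition.

Why do systems respond in opposite ways? Nobody yet knows, and the frog outcome concerns graft fate whereas the human one concerns transcripts. Include SB431542 in the mouse protocol only if it raises retinal output.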